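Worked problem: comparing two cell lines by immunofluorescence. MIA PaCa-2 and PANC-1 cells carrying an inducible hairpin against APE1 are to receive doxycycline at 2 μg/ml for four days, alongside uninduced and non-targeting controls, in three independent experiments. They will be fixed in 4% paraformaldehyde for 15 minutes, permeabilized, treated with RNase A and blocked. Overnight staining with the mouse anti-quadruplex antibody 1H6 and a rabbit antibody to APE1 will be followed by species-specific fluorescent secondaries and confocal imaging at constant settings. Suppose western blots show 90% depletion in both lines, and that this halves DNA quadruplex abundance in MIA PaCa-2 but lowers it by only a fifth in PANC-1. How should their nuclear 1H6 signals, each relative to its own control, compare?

The cells spend four days in doxycycline while APE1 gradually runs down. At 2 μg/ml, doxycycline can affect mitochondrial translation and growth, and losing APE1 can shift the cell cycle, perhaps differently in the two lines. To erase a gap between a 50% and a 20% fall, those effects would have to change staining substantially and independently of quadruplex abundance. That seems unlikely, and your doxycycline-treated non-targeting cells will show any effect of the drug alone.

The next question is whether that state survives until measurement. The cells have only a brief wash before fixation, far too little time to restore APE1. Paraformaldehyde then immobilises the chromatin and stops enzyme activity within minutes. Some DNA could fold or unfold during permeabilization and the overnight incubation, but crosslinking restricts this, and control and depleted cells receive the same handling. RNase A removes RNA that might contribute signal while leaving the DNA target in place. I see no strong reason for these steps to reverse the difference.

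Lastly, not all nuclear fluorescence will come from quadruplexes. There is ordinary background, and 1H6 can also bind some thymidine-rich single-stranded DNA. A constant contribution of this sort pulls both ratios towards one. As an illustration, if it made up a quarter of the control signal in each line, the ratios would be about 0.63 and 0.85. Hiding the ordering would require background to dominate in MIA PaCa-2, or to rise selectively there after knockdown, and nothing given points to either.

You should therefore see a clearly larger relative fall in MIA PaCa-2, to roughly half of its control, against roughly four-fifths in PANC-1, with both falls possibly a little understated. Equal APE1 depletion does not require equal loss of signal, and normalising each line to its own control largely cancels differences in ploidy and baseline staining.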